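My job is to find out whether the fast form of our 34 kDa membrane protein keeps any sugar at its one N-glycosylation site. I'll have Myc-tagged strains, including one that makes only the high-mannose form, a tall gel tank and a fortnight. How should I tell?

The candidates might differ by under one percent, and my instinct is to dismiss a simple separation on that figure. But the figure describes weight, and I'd be observing movement. Small additions can move things more than expected, probably through shape, charge or detergent binding. If I assume that one sugar is invisible, I could shrug off a slightly high band and wrongly call it bare.

Endo H's leftover GlcNAc, only 0.2 kDa, can lift such a protein visibly above its PNGase F product. Support for that is slender, so I'll test my own gel. I'll split the high-mannose extract into untreated, Endo H and PNGase F portions, with nonionic detergent added before PNGase F, and digest completely. They'll run in that order, followed by the fast form, all as thin, matched bands. If the digests reliably part, alignment with PNGase F supports no sugar, and a higher position suggests a remnant. Otherwise I'll need mass spectrometry.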